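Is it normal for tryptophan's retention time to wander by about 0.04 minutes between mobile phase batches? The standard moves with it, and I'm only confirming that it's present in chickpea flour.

Yes, that's normal. A shift of 0.04 minutes is only 2.4 seconds, and small differences in organic content, acid concentration or pH between mobile phase batches easily cause that much. The standard moving with the sample is just what you want to see, and a commonly used tolerance is 0.1 minutes against a standard in the same run.

To confirm presence, this is all you need:

1. Run the standard in the same sequence and mobile phase batch as the extract, and compare against that day's retention time.
2. Check one feature besides retention. By positive ion MS/MS, use m/z 205 fragmenting to 188 and 146, with the ion ratio within about 30% of the standard's. With a diode array, look for a matching spectrum with a maximum near 280 nm, or with fluorescence, use about 280 nm excitation and 350 nm emission.
3. Inject a blank before the extract to show that the peak isn't carryover from the standard.

If you only have single-wavelength UV, spike an aliquot with enough standard to roughly double the peak and check that it stays a single peak without a shoulder.

Tryptophan is expected in chickpea flour, so there's no need to adjust the method. Set the software's retention window wide enough to cover the drift and carry on.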